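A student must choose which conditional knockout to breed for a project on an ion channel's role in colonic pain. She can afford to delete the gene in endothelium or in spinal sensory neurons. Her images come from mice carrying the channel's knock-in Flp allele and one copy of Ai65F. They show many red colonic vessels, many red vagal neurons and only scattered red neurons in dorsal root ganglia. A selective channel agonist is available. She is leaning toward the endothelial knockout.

Image the colon in Ai65F mice without Flp before ordering either knockout.

**Question 1. Why does this come first, and how is it done?**

The endothelial choice depends on labeling that is probably background. Ai65F carries its own promoter and can produce tdTomato in gut, bladder and tracheal vessels without a driver. The protein is real, so it recurs across mice and stains with anti-DsRed. This pattern has only limited, qualitative support, which makes her own controls decisive. She should match reporter copies, staining and exposure, include both kinds of ganglia, and compare genotypes for each cell type. Clean ganglia would not clear the colon.

**Question 2. What would justify the endothelial knockout?**

If control vessels are red, she should remove vessels from her map and state that their labeling also occurred without Flp. They might still express the channel, but she would need independent evidence, such as in situ hybridization. If control vessels are dark, she should investigate the signal as driver-dependent and check for transcript. Only then would label without adult transcript give her reason to consider developmental expression.

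**Question 3. Do the scattered red neurons rule out the sensory knockout?**

They do not, because a cross can report well in vagal ganglia while missing most expressing cells in dorsal root ganglia. She should record agonist responses from red and dark neurons in each. Predictive value is red responders divided by all red neurons tested. Sensitivity is red responders divided by all responders. The first can be high while the second is low.

If many responders are dark, she should repeat the assay in intact ganglia to exclude culture artifacts and try another reporter. Equally sparse labeling would implicate the driver, perhaps through insufficient Flp. Making the driver homozygous is an untested remedy. She should choose the knockout from the validated expression pattern.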